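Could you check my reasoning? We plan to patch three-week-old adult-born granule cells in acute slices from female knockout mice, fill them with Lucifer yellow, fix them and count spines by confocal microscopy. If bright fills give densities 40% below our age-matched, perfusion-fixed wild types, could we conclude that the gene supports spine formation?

Only one of your groups gets handled alive, and cells can change in response to handling before you measure anything. T cells from the brain's outer membrane reportedly survive stimulation less well if the tissue is digested first, possibly because digestion stresses them.

Your knockouts alone face slicing and filling, which may make young spines retract, so you could blame the gene for a loss due to preparation.

On limited evidence, these cells can read about 45% below perfused ones even when brightly filled, enough to explain your whole deficit. Spine gains in sliced CA1 are no guide here. Fill wild types too, matching dendritic layer, time since slicing, filling duration and fixation. Then report the knockout-to-control ratio, which appears to carry between preparations better than density does.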